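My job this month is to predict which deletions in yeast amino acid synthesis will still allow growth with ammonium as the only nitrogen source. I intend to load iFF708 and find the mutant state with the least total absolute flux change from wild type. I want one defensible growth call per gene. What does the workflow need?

I will be adding fluxes together, so what sets their weights? Whoever typed the reactions did. If I multiply a transaminase's coefficients by ten, its flux falls tenfold and a detour through it looks cheaper. Rescaling can change lethality calls in this very model, so a single pass won't do.

I need a twin model with a few competing reactions multiplied by unequal factors, say 0.1, 10 and 100, and their bounds and reference fluxes divided likewise. I'll compare optimal growth and flux ranges after converting back, because ties could fool me.

I also want an objective in which the factors cancel. I'll split reversible steps, total each internal metabolite's production as coefficient times flux, and minimize the summed absolute departures from wild-type totals under the same constraints. That turnover distance must match between twins, or I should suspect my code or numerics. I'll look for two-way flux padding the totals and vary the reference too.

Agreement won't prove that the yeast behaves this way. I'll report the turnover calls as predictions and flag every gene whose flux-sum call moves.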